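Does an effect last as long as its trigger is supplied? In the marine microbe Schizochytrium, an RNA designed to silence a gene works less well as the culture ages, even when driven by a promoter chosen for steadiness. Possibly this is because the host lacks an enzyme that amplifies silencing.

Likewise, cells under mild, permanent stress from a missing gene can show normal levels of the usual stress markers, possibly through adaptation, while a sensitive reporter remains raised. In the microbe, and perhaps in these cells too, an early response is a poor guide to a later one.

**Exercise**

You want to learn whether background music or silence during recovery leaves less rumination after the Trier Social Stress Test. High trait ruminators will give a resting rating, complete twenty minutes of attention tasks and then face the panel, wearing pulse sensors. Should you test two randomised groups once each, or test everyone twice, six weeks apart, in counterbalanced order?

**Solution**

Returning volunteers resemble the older cultures, with rumination as the fading readout, although their exposure is repeated and no common mechanism is implied. Reliable increases over the early baseline can fall from around two in five to nearly zero, while pulse and distress still rise. Music could look useless for lack of anything to reduce, and counterbalancing cannot restore a missing response.

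Choose separate groups. Keep the resting rating, and add one immediately before the stressor, since scores can slip during preliminary tasks. If repetition is unavoidable, about a third may end reliably below the early baseline. Compare each visit's final scores with both baselines before interpreting this as failure or reversal.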